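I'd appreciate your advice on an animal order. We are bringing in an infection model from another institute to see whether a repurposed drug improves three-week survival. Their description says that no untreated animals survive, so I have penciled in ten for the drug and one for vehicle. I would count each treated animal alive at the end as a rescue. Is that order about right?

A reported survival of zero can rest on one comparable animal. Untreated survivors do occur in African green monkeys given a supposedly always fatal Nipah challenge. Whether your model behaves similarly is uncertain, but if half lived unaided, a useless drug would show about five "rescues," and your control would die every other time.

Until many untreated animals have consistently died in your own setup, plan for vehicle survivors. Calculate power across plausible survival rates, order enough for both concurrent arms, and credit the drug only with the difference between them.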